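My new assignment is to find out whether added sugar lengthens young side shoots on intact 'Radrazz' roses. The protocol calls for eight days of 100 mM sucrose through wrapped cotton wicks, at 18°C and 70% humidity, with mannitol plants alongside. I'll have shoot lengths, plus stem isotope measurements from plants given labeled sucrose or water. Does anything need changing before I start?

Sugar on a wick makes me check the strength. At 300 mM and up, evaporation produces crystals along even wrapped cotton in these roses, and I would switch to feeding through a cut leaf stalk. Mine is 100 mM, comfortably inside the 50–200 mM range where protected wicks are suitable. Switching would cost leaf area for no reason.

The isotope samples already cover delivery if the shoots show no difference. I'll thread and wrap the wicks, keep the reservoirs filled, give the controls 100 mM mannitol, and follow the protocol as written.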